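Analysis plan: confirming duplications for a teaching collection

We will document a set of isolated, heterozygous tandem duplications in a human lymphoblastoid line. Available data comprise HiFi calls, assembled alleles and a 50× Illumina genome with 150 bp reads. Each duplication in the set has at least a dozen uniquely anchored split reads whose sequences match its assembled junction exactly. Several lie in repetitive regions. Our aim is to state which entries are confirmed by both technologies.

The usual first choice is to compare split-read breakpoints with the long-read calls, and we will do exactly that. More work would be needed if we had to explain duplications without short-read support. Those often have distinctive junctions crossed by very few correct reads, so both distinctiveness and error-free coverage must be measured before repeats are blamed. Every entry here already has many exact junction reads that align as split, which shows that its junction is both recognisable and adequately sequenced.

We will left-align the breakpoints from both platforms so that equivalent placements within a repeat are treated alike. We will then check that the order and orientation of the split segments indicate a tandem duplication, and that the implied size agrees with the HiFi call. Entries that agree will be marked as confirmed, with their coordinates and counts of nonduplicate supporting reads. Disagreements will be inspected in a genome browser. Our conclusions will apply to this collection and will not be presented as genome-wide short-read sensitivity.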